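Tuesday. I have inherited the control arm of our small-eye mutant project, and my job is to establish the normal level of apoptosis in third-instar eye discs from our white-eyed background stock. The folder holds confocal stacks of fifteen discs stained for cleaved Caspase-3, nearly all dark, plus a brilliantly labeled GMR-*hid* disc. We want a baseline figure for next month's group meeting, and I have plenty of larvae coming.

A normal eye disc can look dark with this antibody even while progenitors are dying. The GMR-*hid* disc only tells me that the stain picks up provoked death, so I cannot call our baseline low yet.

I need anti-cleaved Dcp-1 on our own stock. It might show a stripe of cells just ahead of the furrow, although that rests on little evidence and labs disagree for unknown reasons. I should not count on seeing one.

I will start at 1:200, add phalloidin to mark the furrow, and run Caspase-3 on separate siblings because both primaries are rabbit. With acquisition settings and threshold locked, I will project each stack and trace the eye field anterior to the furrow. My index will be positive pixels divided by total pixels within that trace.

Any signal should almost disappear with *optix*-GAL4 driving joint knockdown of *reaper*, *hid* and *grim*, so I will set up that cross now. If neither antibody labels much, my slide will say exactly that, without claiming that nothing dies.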